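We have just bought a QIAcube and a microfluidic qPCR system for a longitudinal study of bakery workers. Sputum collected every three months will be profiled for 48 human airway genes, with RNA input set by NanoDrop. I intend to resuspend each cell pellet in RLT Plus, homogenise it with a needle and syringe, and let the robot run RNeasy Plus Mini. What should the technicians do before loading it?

Have them vortex each lysate with small ceramic beads before it goes on the robot. A needle reduces viscosity but is unlikely to crack sputum bacteria, and the gDNA eliminator removes only liberated DNA, whether a person or a machine runs it. The leftover bacterial DNA inflates NanoDrop readings, so your chips would receive less cDNA than planned. Cleaning up afterwards with repeated DNase degrades RNA.

Use about one million cells in 350–600 µL of RLT Plus, leaving enough recoverable liquid for the robot's program. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, then spin for 1 minute at 12,000 × g. Load the bead-free supernatant, keep the eliminator step, and skip DNase.

The method rests on limited work in COPD, so verify it on your own setup using split samples with and without beads. Run universal bacterial PCR directly on the RNA, with no reverse transcription, and look for loss of the band. Include a water control, as polymerases sometimes carry bacterial DNA themselves.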